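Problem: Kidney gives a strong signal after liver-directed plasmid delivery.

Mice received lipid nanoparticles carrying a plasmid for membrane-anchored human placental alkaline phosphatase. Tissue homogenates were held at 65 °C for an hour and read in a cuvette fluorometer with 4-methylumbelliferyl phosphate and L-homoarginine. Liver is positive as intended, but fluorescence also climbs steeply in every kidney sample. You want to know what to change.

Most people would first reformulate the particles. However, mouse kidney's own phosphatase activity can survive both heat and L-homoarginine, so the signal is probably background. Its size is poorly documented, so measure it before changing anything.

Run kidneys from several vehicle-injected mice beside the treated ones, since a buffer cuvette cannot reveal tissue background. Subtract the vehicle mean from the treated mean and calculate a confidence interval. Stain fixed kidney from both groups, with treated liver as the positive control. Pursue renal delivery only if an excess over vehicle is backed by staining or reporter mRNA.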